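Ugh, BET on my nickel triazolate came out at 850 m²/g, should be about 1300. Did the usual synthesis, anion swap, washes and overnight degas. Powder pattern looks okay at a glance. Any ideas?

Most likely something is still in the pores, either solvent or salt from the swap. Both can cost you a third of the area while barely changing the powder pattern.

First check the sample mass after degassing and the BET fitting range. For a microporous solid, use the Rouquerol criteria, since the default 0.05 to 0.30 relative pressure range reads low. If the nitrogen plateau is also down by a third against a good batch, the fit isn't the problem.

Next, run an IR. A band near 1650 cm⁻¹ suggests DMF, though water absorbs nearby. Soak in fresh methanol for two or three days, changing it twice daily, then ramp slowly to your usual degas temperature and hold until the outgassing rate settles. Use at least 50 mg for the rerun. If EDS shows the cation from your exchange reagent, add water washes first, provided your framework tolerates them.

If that doesn't help, suspect partial collapse or nickel hydroxide, especially if the swap used base. Overlay the pattern of the degassed sample on a good one, looking for broader peaks and a raised background. Washing won't repair collapse, so measure any leftover parent. A good parent means the swap needs milder conditions or gentler drying, while a poor one means remaking it.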